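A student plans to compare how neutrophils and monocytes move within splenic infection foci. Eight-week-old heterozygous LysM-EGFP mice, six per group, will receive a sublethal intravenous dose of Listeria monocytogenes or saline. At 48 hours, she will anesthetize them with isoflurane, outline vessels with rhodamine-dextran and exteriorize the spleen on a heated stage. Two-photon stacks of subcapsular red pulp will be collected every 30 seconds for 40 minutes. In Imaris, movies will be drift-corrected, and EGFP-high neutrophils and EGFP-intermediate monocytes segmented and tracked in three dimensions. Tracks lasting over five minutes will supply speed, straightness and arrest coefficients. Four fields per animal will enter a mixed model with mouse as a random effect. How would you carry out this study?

By 48 hours, the cells she wants to track will have spent two days responding to Listeria, so I need to ask whether their brightness still identifies them. The marrow is releasing less mature neutrophils, whose reporter levels may differ from resting cells. Recruited monocytes are becoming activated, may alter lysozyme expression and can engulf green neutrophils. Resident macrophages also express the reporter. High and intermediate populations might remain distinguishable by flow cytometry, but their separation could narrow.

The emitted light then has to escape blood-rich red pulp, which absorbs and scatters strongly. A deep neutrophil can look as dim as a shallow monocyte, and one cell could change class as it moves. Within a packed focus, a monocyte can also acquire signal from bright neighbors. Because crowding affects movement too, these errors could create or conceal a difference in speed or arrest. Depth correction alone would not resolve that, and nothing in the plan independently checks identity.

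Other concerns seem less serious. Cooling would slow cells in an exteriorized spleen, but the stage is heated, the movies are short and dextran helps show perfusion. Dextran will spread through the open red pulp circulation, although tracking does not depend on crisp vessel outlines. At roughly 10 µm per minute, a neutrophil moves about half its diameter between stacks, which is generally trackable. Saline controls will lack foci but still provide baseline motility.

I would keep the imaging design and make one change, adding an independent identity label. She could use LysM-EGFP mice also heterozygous for CCR2-RFP, with a spectrally separate vascular dextran to free the red channel, and distinguish RFP-positive monocytes from EGFP-positive, RFP-negative neutrophils. I am fairly confident that brightness alone carries a material risk of misclassification inside these foci, though I cannot say how large the bias would be.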